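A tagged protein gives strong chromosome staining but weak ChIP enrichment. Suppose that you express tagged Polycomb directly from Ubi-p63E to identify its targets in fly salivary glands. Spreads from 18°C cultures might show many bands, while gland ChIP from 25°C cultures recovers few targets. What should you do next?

Such results come from separately reared animals, whose protein doses may differ. Adult msl-1-null females co-expressing MSL1 and MSL2 from Ubi-p63E at 86Fb have more of both at 18°C than at 25°C. For Polycomb this is unproven, so begin by measuring. Rear one cross at both temperatures and blot sex- and stage-matched glands together, using twofold dilutions and total-protein normalization. Probe for Polycomb and its partners, and confirm differences with another rearing. If levels match, troubleshoot the assays themselves. Otherwise, first try both assays at one temperature.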